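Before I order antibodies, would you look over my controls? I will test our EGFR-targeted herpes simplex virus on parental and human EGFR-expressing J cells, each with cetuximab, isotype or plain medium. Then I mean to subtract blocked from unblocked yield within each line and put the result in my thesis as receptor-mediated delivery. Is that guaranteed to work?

A virus yield reflects entry followed by replication, so it need not be proportional to delivery. Your subtraction is the first thing to try, but it does not guarantee a delivery measurement.

The controls are right. Parental J cells give around a hundredth of the engineered yield, probably via hamster EGFR, and cetuximab takes that to background. A simple two-line comparison would miss this. Keep cetuximab or isotype at 83 µg/mL for a 1-hour pretreatment, the 1.5-hour exposure, and the following 24 hours, and stain parental cells for the receptor. A cetuximab-only drop is specific, while a drop with both antibodies points toward a nonspecific antibody effect.

Your most important addition is a test of completeness. If even a few percent of the engineered yield escapes blocking, that could distort your background more than the parental residual would. Increase cetuximab until inhibition plateaus, and check that what remains approaches an irrelevant-antibody control agent.

Once the block proves complete and specific, do the subtraction and call the result cetuximab-blockable yield in your thesis.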